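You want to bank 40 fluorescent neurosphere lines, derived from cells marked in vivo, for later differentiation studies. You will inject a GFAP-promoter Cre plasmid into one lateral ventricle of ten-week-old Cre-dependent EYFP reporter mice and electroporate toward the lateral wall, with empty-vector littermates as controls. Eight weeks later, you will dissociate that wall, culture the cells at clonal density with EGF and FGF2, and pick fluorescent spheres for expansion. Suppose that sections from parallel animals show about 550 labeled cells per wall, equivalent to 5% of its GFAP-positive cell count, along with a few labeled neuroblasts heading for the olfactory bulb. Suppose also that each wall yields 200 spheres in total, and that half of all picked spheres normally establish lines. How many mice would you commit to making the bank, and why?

Forty lines require about 80 fluorescent spheres. If 5% of each wall's 200 spheres were fluorescent, I would get ten per mouse and need eight mice. That calculation holds only if labeled cells contribute spheres as readily as the GFAP-positive population as a whole.

Loss of the plasmid does not worry me, because recombination is permanent and descendants keep making EYFP. The empty-vector littermates will reveal reporter leak, and clonal density limits mixed spheres. But which cells does this procedure mark, and which does the medium grow?

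Electroporation from the ventricle reaches cells at its surface during one brief window. Those expressing a GFAP-promoter plasmid can include quiescent stem cells, activated stem cells and some ependymal cells. EGF and FGF2 then impose their own selection, since spheres come mainly from activated stem cells and transit-amplifying progenitors, many of which are GFAP-negative. Quiescent stem cells rarely form them. My 5% is therefore a fraction of a different population from the one that supplies the 200 spheres.

The eight-week wait could widen that difference. Cells that were active when marked may have spent themselves producing neurons, leaving mostly dormant or nondividing cells among the 550. The labeled neuroblasts show that some marked lineages were recently active, but a few neuroblasts cannot establish that they supply 5% of current progenitors. If they supply 1%, I get one line per mouse and need 40 mice, while eight would give me only eight lines. I expect a yield below 5%, though I cannot tell how far below, so a few spare animals would not protect the bank.

I would commit three Cre-injected mice now, with a littermate control, and take them through the full eight weeks and culture, keeping any lines. About 30 fluorescent spheres among their 600 would justify eight to ten mice in total. If only a handful appeared, I would change how the cells are marked before spending more animals.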